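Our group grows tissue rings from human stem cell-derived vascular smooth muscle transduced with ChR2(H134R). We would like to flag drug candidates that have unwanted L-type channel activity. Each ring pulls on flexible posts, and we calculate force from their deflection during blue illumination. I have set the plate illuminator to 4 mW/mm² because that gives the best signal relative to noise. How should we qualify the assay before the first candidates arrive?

Set the illuminator from two light-response curves, one in vehicle and one in 1 µM nifedipine, and stay where nifedipine removes essentially all contraction. Your strongest signal could falsely clear active drugs, because brightly lit ChR2 seems to supply calcium without needing L-type channels. That explanation rests on mouse artery pharmacology, so let your own curves set the limit.

Verify that nifedipine nearly abolishes KCl responses in these rings. With 470 nm irradiance measured inside the wells, cover 0.01 to 7 mW/mm², concentrating points under 0.2 and allowing about seven minutes per plateau. Fit force as T = Tmax/[1 + (EL50/I)^s], where I is irradiance, EL50 is its half-maximal value, and s is steepness. Operate below the brightest level at which blocked force is no more than 5% of vehicle force, accepting smaller deflections.

Because ChR2 can also alkalinize cells, settings above 0.1 mW/mm² require evidence of stable intracellular pH. Put nifedipine on every plate of fresh rings, and follow up flagged candidates by patch clamp.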